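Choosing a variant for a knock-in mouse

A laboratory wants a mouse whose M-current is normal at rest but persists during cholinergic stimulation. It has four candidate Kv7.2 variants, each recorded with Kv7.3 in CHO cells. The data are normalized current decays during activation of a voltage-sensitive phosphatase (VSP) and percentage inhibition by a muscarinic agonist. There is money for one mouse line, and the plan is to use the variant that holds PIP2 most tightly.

Picking the most resistant variant could produce a mouse with too little M-current. A channel can withstand both treatments yet need more PIP2 than wild type. Slow lipid exchange in both directions could mislead both assays, so their agreement does not settle the choice. Establish the direction from resting current and its rescue.

1. Express wild type and each candidate with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratios constant.
2. Measure current density at a saturating voltage, such as +40 mV. Keep the values in pA/pF. Normalization hides a deficit, and activation midpoints can shift equally in variant and wild type.
3. Calculate F = mean density with PIP5K / mean density without it. Larger F suggests lower apparent affinity. Compare only matching subunit compositions, bootstrap the differences, and leave unresolved pairs tied.
4. Check surface expression and completeness of rescue, with a pore mutant as a control. Low current restored to the wild-type level supports a greater PIP2 requirement. List partial rescues separately, since they could reflect very weak binding or faulty conduction, coupling or trafficking.
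5. In separate VSP cells, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Measure decay and recovery as half-times, because both can be sigmoidal.
6. Favor a candidate with healthy basal current, small F and slow decay. Large F with fast decay supports lower apparent affinity. Large F with slow decay and slow recovery suggests a greater requirement with altered kinetics. Neither suits this mouse. Do not turn the rates into a dissociation constant.

Evidence for this reversal is limited to one calmodulin-binding helix residue in heteromers, and direct PIP2 contacts may behave conventionally. Slow exchange remains a hypothesis, and rescue cannot separate binding from gating. Before ordering the mouse, confirm the choice with diC8-PIP2 concentration-response curves in excised patches.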